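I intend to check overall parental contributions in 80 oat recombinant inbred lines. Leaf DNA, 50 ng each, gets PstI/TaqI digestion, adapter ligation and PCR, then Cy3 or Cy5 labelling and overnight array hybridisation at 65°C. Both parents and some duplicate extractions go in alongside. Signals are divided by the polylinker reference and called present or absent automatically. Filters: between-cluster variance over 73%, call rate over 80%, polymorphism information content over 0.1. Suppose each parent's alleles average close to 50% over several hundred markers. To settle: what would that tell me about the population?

With no selection, each line has an equal chance of fixing either parent's allele at a locus. One marker scored in 80 lines has a sampling standard deviation of roughly 5.6 percentage points, and the average across the genome will be much tighter, although linked markers are not independent.

Could wrong calls from poor amplification or hybridisation manufacture a 50% average? Random errors do pull frequencies towards the middle, but weakly. Even with 5% of calls flipped, a true 60% contribution would read as 59%. Hiding a substantial imbalance would take something approaching random scoring, which is implausible for markers with well separated signal clusters and would be obvious in the duplicates and parents. A tendency to miss present signals would also largely cancel, because each parent supplies the present allele at a share of the markers. The polymorphism filter removes only markers with a minor class below roughly 5%, so it cannot force the remainder to balance. Scoring error is too small to change the reading.

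The average does pool lines and regions, so individual lines can favour one parent, and particular chromosome segments can still be distorted.

The result would tell me that the two parents contributed about equally to the population across the genome sampled, as expected for recombinant inbred lines from a simple biparental cross, with no sign of a substantial overall skew towards either parent during inbreeding.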